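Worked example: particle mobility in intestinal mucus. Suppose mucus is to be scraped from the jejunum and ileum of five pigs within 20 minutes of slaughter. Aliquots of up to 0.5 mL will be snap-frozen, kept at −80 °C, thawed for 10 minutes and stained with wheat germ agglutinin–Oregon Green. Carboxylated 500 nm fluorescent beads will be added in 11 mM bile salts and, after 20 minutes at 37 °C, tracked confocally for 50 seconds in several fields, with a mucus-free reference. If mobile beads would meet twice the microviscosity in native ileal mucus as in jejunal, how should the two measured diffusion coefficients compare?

For a freely diffusing bead, the Stokes–Einstein relation gives D = kT/(6πηr), where η is the local viscosity and r is the bead radius. Both samples use beads of 250 nm radius at 310 K, so D varies inversely with microviscosity. For the mobile beads, D comes from the mean squared displacement, which equals 4Dt when tracking in two dimensions.

The prediction concerns native mucus, while the measurements use thawed samples, so could freezing change the ratio? It would have to alter the network substantially, and by different factors in the two regions. Small aliquots freeze quickly, limiting ice crystal growth, and storage at −80 °C largely halts enzymatic degradation. A single thaw leaves the disulfide-linked mucin polymers essentially intact, and their entanglements and weak associations can re-form on warming. Both regions also share the same main gel-forming mucin and identical handling, so any modest proportional change should largely cancel. Freezing is therefore unlikely to obscure a twofold difference.

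The ratio is then D(ileum)/D(jejunum) = η(jejunum)/η(ileum) = 1/2. For illustration, microviscosities of 10 mPa·s in jejunal mucus and 20 mPa·s in ileal mucus would give roughly 0.09 and 0.045 µm²/s, respectively.

The mobile beads' measured diffusion coefficient in ileal mucus should be about half that in jejunal mucus.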